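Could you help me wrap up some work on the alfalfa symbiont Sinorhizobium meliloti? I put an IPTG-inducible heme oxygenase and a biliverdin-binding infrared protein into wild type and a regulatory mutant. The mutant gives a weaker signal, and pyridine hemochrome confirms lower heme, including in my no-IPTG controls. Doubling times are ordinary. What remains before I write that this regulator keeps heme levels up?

Your signal arises by destroying heme, and promoter leakage can keep that happening without IPTG. Your controls may therefore be altered too, each genotype differently, however accurate the chemistry. Removing the sensor could erase the deficit or turn it into a surplus. Evidence for such reversals is sparse, so test your species directly.

Repeat the experiment with empty-vector wild type and mutant alongside, keeping medium, heme supply and harvest identical. Measure heme chemically per biomass across independent cultures, then divide mutant by wild type. Base your claim about the regulator solely on the empty-vector ratio.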